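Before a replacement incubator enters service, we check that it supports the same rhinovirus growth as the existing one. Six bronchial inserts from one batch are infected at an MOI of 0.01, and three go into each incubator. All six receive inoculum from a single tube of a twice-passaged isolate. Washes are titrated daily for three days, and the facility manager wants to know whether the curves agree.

Infectious titers leave defective interfering particles uncounted, so separately prepared stocks can differ in growth at matched doses. Such comparisons need a dose series down to 0.001. Here one tube supplies every insert, so that imbalance is absent.

1. Keep the MOI at 0.01, because both groups receive the same particle mixture.
2. Harvest on one schedule and titrate together, so that handling does not mimic an incubator effect.
3. Compare log titers, allowing for repeated washes of each insert. Accept the incubator if the difference and its confidence interval fall within the preset tolerance.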